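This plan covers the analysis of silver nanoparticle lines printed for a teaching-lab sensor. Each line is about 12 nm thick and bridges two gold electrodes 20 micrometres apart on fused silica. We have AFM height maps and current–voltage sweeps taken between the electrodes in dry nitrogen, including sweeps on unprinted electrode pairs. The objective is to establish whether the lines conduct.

The current here runs sideways across 20 micrometres on an insulating support. Leakage can imitate conduction when an AFM tip sits within roughly 20 nm of a conductive substrate, a limit that varies between labs and needs checking locally in that geometry. These lines have no such gap, so their 12 nm thickness calls for no height cutoff.

We will fit G = dI/dV near zero bias as usual and check it against the unprinted pairs. Lines clearly exceeding that background will be reported as conducting, with contact resistance included in G.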